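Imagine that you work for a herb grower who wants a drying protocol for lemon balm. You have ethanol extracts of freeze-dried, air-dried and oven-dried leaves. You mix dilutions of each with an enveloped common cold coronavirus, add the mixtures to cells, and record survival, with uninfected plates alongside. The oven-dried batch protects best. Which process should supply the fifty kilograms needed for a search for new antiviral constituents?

Before recommending the oven, ask what drying changes. Processing can break chlorophyll down into pheophorbide A, which may inhibit enveloped viruses at tens of nanograms per milliliter, even with dark incubation. Do the arithmetic: one part per thousand, in an extract dosed at 50 µg/mL, is 50 ng/mL. You could optimize an entire process for a known pigment that never appears among your major peaks.

So measure it in every batch, using HPLC at 650 nm and an authentic standard. Next, put the pure pigment through your own assay three times independently, under the same lighting. Experience elsewhere is inconsistent, and this is how you find out whether the concern applies.

Fit P(c) = c^h / (EC50^h + c^h), where P is fractional protection and h is the slope. For each batch, c is dose times pigment mass fraction. Subtract P(c) from the protection you observed, at non-toxic doses where the prediction is well below saturation.

Favor the process giving over 80% protection with the greatest surplus beyond experimental and prediction error. Confirm that this surplus survives an ethyl acetate and water partition before scaling up.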